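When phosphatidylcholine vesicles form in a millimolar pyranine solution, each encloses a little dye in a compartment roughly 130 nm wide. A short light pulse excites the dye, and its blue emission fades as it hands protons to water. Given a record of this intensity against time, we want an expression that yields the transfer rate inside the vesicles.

Emission adds across populations, so initially I(t) ∝ Σfᵢexp[−(kᵢ + 1/τ)t], with signal fractions fᵢ, transfer rates kᵢ and lifetime τ ≈ 5.5 ns. Differentiating at zero gives k_eff = Σfᵢkᵢ.

Outside dye dominates this sum, yielding the bulk 9 ns⁻¹, so gel-filter just before measuring. Inside, concentrated lipid can make a slower, membrane-associated fraction substantial despite the wide lumen. Fit from 5 ns⁻¹, letting the rate float and including the instrument response. Evidence is limited, so test association by anisotropy. Surface transfer still requires a tethered probe.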